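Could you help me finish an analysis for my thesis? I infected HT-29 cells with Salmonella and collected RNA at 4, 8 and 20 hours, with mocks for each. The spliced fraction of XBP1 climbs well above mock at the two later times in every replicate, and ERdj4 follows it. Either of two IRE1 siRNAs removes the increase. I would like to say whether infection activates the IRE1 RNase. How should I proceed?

Go ahead with your splicing data. The assay becomes ambiguous when it stays flat during infection, because the ligase RTCB can decline while IRE1 continues kinase signalling. Your spliced product rises and depends on IRE1, so both cutting and rejoining are working.

Plot spliced/(spliced + unspliced) XBP1 against matched mocks, show the knockdowns and replicate variation, and report an active RNase at 8 and 20 hours. That claim needs no phosphorylation blot. Infection results differ among labs, so check splicing afresh if you change cell lines.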